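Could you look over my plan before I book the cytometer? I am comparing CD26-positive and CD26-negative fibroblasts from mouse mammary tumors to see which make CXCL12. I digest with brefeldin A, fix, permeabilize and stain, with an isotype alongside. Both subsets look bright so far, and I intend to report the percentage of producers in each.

Add a surface-only stain first. Permeabilized cells also display CXCL12 captured from neighbors, which brefeldin A does not remove and an isotype does not reveal. Stain one aliquot cold and intact before fixing and permeabilizing, and a matched aliquot afterward. Subtract each one's background, then compare subsets on total minus surface median intensity. This is only an estimate, and internal protein can be endocytosed, so also measure Cxcl12 transcript in each sorted subset. Report production where internal protein and transcript agree. Mostly surface staining with little transcript points toward capture.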